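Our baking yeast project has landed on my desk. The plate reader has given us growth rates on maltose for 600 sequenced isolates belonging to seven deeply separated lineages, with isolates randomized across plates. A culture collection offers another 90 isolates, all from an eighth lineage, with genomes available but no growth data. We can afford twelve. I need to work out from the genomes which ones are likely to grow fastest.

My reflex is to include ancestry principal components, but their unshrunk slopes could extrapolate wildly and scramble the order within lineage eight. A lineage factor usually hurts too, probably by discarding informative contrasts. I'll start with plate-adjusted rates, one fixed intercept and a random genetic effect whose covariance follows genomic relationships among all 690 isolates, then order by that effect.

This default hasn't won everywhere, so I'll challenge it by hiding whole lineages and comparing within-lineage accuracy, including the worst case. Shuffling isolates into folds would keep every lineage familiar and conceal the harm.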